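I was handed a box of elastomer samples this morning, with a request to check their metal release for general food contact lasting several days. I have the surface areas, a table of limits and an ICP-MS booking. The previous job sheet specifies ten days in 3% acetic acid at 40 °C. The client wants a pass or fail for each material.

If I copy that sheet, I am assuming acid extracts the most of everything. With elastomers I can't assume that, since lead or nickel may pass easily in acid and fail in 50% ethanol. General use includes dairy and alcohol, so this matters. Could I just swap liquids? No, because I would probably understate zinc and aluminium, and sometimes lead. I'll incubate separate pieces of every material in both, each liquid with its own blanks, and hold the larger value for each element against its limit.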